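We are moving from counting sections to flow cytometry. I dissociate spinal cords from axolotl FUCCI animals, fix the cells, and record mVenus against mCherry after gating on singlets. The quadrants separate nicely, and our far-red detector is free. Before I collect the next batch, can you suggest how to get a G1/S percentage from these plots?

Your double-positive quadrant pools two stages, because axolotl FUCCI shows both colors at G1/S and again during G2/M, including mitosis. Expose the animals to EdU until harvest for longer than G2 plus M, perhaps 12 hours, and detect it in far-red. Within that quadrant, negative events have not begun replication and are G1/S, whereas positive events are G2/M. Divide the negative count by all singlets. This has not held uniformly between labs, so check that most mCherry-only events carry EdU and almost no mVenus-only events do.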